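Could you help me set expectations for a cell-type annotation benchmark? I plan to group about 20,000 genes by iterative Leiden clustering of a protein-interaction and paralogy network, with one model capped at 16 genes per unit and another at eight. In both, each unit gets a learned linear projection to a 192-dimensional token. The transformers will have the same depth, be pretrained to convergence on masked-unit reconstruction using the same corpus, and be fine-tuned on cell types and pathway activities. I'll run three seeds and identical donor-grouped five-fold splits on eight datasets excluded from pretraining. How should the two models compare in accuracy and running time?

The main difference between the models is sequence length. Covering 20,000 genes takes at least 1,250 tokens with a cap of 16 and at least 2,500 with a cap of eight. Leiden clusters will often fall below the cap, so both counts will be higher, and their ratio will probably be somewhat under two. Feed-forward computation grows linearly with token count, while standard attention grows quadratically.

The natural concern is that larger units might blur a decisive marker gene with its neighbours. That would be serious if expression were averaged, or if the token had fewer dimensions than the unit had genes. Here, at most 16 values are projected into 192 dimensions. Each gene can have its own independent direction, so the projection need lose no information, and reconstruction pretraining encourages useful gene-level differences to be retained.

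Smaller units do give attention finer control and make the masking task slightly different, since fewer related genes are hidden together. To change annotation accuracy appreciably, this would have to expose distinctions that the larger-unit model could not learn. That is unlikely when both receive the same information, train to convergence and are fine-tuned with labels, especially as most cell types are marked by many genes across several units.

The two models should therefore have very similar accuracy, with small differences that may change sign among datasets and are likely to be comparable to variation among folds and seeds. The 16-gene model should be clearly cheaper. If the token count nearly halves, a rough expectation is two to four times faster computation per cell, with lower memory use. The wall-clock gain may be nearer twofold, or somewhat less, once incomplete units and data loading are included. The cap of 16 is the sensible default.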